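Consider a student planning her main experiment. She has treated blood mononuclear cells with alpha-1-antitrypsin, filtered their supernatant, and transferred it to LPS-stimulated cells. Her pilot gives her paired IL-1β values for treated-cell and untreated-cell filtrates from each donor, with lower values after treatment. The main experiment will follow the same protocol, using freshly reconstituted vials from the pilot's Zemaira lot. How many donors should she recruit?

The usual approach is to put the earlier effect size into a power calculation, and its flaw is that it assumes the next preparation will be equally active. That fails when you move from a product purified with a reducing step, such as Zemaira, to a thiol-poor one, such as Prolastin. Filtrate activity follows the free thiol at Cys232, so the effect can vanish. Borrowing from ATP-triggered assays also fails, because oxidized protein is the active form there.

Now look at her vials. She has the same lot, handled the same way, with the same stimulus. Her pilot already describes the material she will use, so she can go ahead.

For each donor, she takes the difference in log IL-1β between the two filtrates. She calculates the standard deviation of those differences, s, and chooses a realistic difference worth detecting, d. For 80% power at a two-sided 5% level, she needs approximately 7.85 × (s/d)² + 2 donors, rounded up. She should add a margin for pilot uncertainty and failed isolations, keep her controls, and start recruiting.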